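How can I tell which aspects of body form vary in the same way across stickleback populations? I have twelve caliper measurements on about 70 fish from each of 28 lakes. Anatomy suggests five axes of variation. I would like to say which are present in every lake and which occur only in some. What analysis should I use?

Use one model for all lakes, require some axes to have identical loadings, and see whether the fit suffers. This is called common and cluster-specific simultaneous component analysis.

Standardize within lakes, then fit Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ by least squares. Fᵢ contains uncorrelated, unit-variance scores, C contains 5−s universal axes, and Bₖ contains s axes for lake cluster k. Get the number of clusters from the scree elbow at s = 5. Let lakes switch clusters, keeping the best result from that model's partition and 25 random ones.

Record the explained variance R(s) for s = 0 through 5. Look for the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], which marks where extra freedom stops paying. Report that model's C. View the whole curve as well, since this ratio can never choose 0 or 5, and compare nearby solutions, since similar local axes may get pooled.

Avoid screening lake-by-lake PCAs for congruence above .95. Sampling noise distorts each differently, and truly identical axes frequently fall short even after maximal congruence rotation. Getting .89 would give you little reason to claim that populations differ.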